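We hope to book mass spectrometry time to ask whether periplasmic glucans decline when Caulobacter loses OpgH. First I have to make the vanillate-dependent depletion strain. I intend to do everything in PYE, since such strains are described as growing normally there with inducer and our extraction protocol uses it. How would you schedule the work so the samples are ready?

Schedule the construction in M2G minimal medium. OpgH depletion strains can prove unobtainable in PYE yet be recovered in M2G, despite growing normally in induced PYE cultures afterward. The observation is limited and unexplained, but repeated failures could cost you weeks.

Build at 30°C with selection and 0.5 mM vanillate, which you must include because depletion is lethal in both media. Budget for slower growth, then confirm the genotype and vanillate dependence. Move verified clones into liquid PYE with vanillate, and wash out the inducer for your depleted samples. Book the instrument once the strain is confirmed.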